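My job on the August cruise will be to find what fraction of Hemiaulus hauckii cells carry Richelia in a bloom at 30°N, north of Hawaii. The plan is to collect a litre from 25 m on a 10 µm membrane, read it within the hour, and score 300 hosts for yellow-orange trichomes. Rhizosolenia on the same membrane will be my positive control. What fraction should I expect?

Fading in storage is the obvious worry, but these filters will be read fresh.

I'm less comfortable that my control is one version of the target and my sample may be another. A detector responds to some particular feature, and a version without it registers as nothing, however well the control performs. On blots of the enzyme PTEN, an antibody can see the form oxidised by peroxide yet largely miss the form left by another oxidant, probably because its binding site is masked.

My detector is orange fluorescence, proven only in Rhizosolenia. If the symbionts of H. hauckii lack that colour, prevalence will read low and I'll describe occupied cells as empty.

In these blooms that is a known behaviour. The symbiont can fluoresce only red, like the host's chloroplasts, and optical interference from the membrane hides it. I could get nearly zero with over 99% of hosts occupied.

I'll therefore add a gentle net tow and examine living cells from many chains in seawater on glass. I'll count them, crush them slightly under the coverslip and tease the contents apart. Using optics that pass red, I'll accept any trichome with a terminal heterocyst, and score negatives only after dispersal. That gives prevalence. For heterocysts per litre, I'll multiply it by mean heterocysts per positive host and by the filter count of hosts per litre.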